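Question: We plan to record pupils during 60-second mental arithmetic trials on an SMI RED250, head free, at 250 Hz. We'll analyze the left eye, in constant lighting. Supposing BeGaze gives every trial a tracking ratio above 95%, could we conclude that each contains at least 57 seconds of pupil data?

Best answer: You would be converting a score into seconds without knowing what it counts as lost. When a score excuses one kind of gap, and nothing limits the size of that gap, serious failures can be excused too.

SMI's ratio excuses blinks, and its blink detection apparently has no maximum duration. A long dropout can therefore be labeled a blink at no cost, and a trial rated 98% can lack over a third of one eye's data. You could be claiming 57 seconds where you have fewer than 40.

So no, the ratio guarantees no minimum. Export the left eye's raw samples and, before interpolating, count those with a positive diameter and no blink label. Divide by 250 for measured seconds, and then by 60 for coverage. As a lenient start, exclude trials with any blink over 5,000 ms, and check coverage in the rest, since short gaps add up.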